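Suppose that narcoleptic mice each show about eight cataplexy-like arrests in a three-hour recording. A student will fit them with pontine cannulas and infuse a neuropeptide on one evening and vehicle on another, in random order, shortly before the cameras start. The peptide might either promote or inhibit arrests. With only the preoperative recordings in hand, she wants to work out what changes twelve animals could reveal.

Each count arises from occasional events occurring at a rate set by the mouse, the procedure and the drug together. The procedure can dominate: pontine cannulation plus recent vehicle infusion may leave only a twentieth of the original rate. Her expected control count is therefore m = 0.05 × 8 = 0.4. Under a Poisson model, exp(−0.4), or two thirds, of control sessions are empty.

If the peptide multiplies the rate by R, n mice yield expected totals of nm and nRm. A log count has variance near the reciprocal of its mean, so the log ratio has variance [1/m + 1/(Rm)]/n. For 80% power at two-sided 5%, |ln R| must equal about 2.8 standard errors. Rearranging gives:

n = 7.85 × [1/m + 1/(Rm)] / (ln R)².

Inserting eight for m suggests that seven mice detect a halving. Inserting 0.4 demands over 120, although a sixfold rise needs about eight. Twelve animals can thus reveal only large increases.

Because the multiplier is weakly established, she should also try 0.02 and 0.10, measure it in vehicle-infused pilot mice, and simulate extra session variability.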